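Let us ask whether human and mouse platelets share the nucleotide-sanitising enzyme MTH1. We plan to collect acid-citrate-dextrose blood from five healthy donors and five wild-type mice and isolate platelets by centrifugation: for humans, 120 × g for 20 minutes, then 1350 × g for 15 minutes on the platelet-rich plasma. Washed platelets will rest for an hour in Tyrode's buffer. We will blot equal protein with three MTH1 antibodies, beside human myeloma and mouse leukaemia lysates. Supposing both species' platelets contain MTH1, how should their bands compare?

Let's imagine that our control lysates look fine but the platelet bands mislead us. What would those controls miss? One possibility is leukocyte carry-over, since all three antibodies would detect leukocyte MTH1 too. A leukocyte holds roughly fifty times a platelet's protein, so one per ten thousand platelets contributes about 0.5% of the lane. It would need around two hundred times more MTH1 per microgram to match the platelet signal. With a gentle first spin and the buffy coat avoided, that is unlikely to dominate, and a CD45 blot can check it.

We could also mistake antibody preference for a species difference. The proteins are similar but not identical, so an antibody may favour the human one. Three antibodies and a positive lysate from each species make a false absence unlikely, although they don't calibrate intensity. Size is more dependable, because the main form has 156 residues in both species.

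So we expect a main band at about 18 kDa in both human and mouse platelets, aligned with the corresponding control lysate, possibly with faint, slightly larger human isoforms. That would support shared MTH1. The intensities need not match, and comparing amounts would require recombinant standards from each species.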